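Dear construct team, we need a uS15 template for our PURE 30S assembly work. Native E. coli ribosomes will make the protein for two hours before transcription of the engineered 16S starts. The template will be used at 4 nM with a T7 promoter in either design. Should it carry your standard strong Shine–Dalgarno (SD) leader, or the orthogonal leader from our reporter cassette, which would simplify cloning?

Template load is a common worry in PURE, but the dose and promoter are identical, so it won't decide this.

With two sets of machinery sharing a pool of instructions, we ask whether the wrong set could produce something that gets counted as evidence for the other. That can happen with an assembly reporter, where native translation masquerades as new subunits. Its extent varies among labs, from undetectable to about a tenth of normal output, so reporters need checking locally, and leaky ones may benefit from complementing the standard SD and anti-SD.

Your uS15 message, though, is meant for native ribosomes, the only ones present for the first two hours. Their reading it is exactly what you want, and it does no harm if new subunits join in later. Order the standard strong leader and use it at 4 nM as planned.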